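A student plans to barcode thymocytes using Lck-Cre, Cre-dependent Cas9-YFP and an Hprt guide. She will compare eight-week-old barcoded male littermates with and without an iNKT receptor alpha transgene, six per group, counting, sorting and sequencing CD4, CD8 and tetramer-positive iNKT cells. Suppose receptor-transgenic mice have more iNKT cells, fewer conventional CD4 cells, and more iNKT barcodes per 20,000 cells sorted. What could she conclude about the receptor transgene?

If her conclusion turned out wrong, the step hidden from the littermate comparison would be the barcoding itself, since every mouse undergoes it. Cre, Cas9 cutting and Hprt loss could all stress thymocytes, and Lck-Cre can reduce thymic cellularity. But both groups carry that burden. To create this pattern, it would have to affect the genotypes very differently, selectively favouring iNKT cells over CD4 cells in the transgenics. That is unlikely beside the direct explanation: supplying a rearranged invariant alpha chain lets many more thymocytes be selected on CD1d, at the expense of the conventional repertoire. Barcoding-free littermates would be needed only to claim the same effect size in unmanipulated mice.

The other place I would look is the barcode count. Independent precursors often acquire the same indel, so barcodes undercount clones. However, she uses the same guide and equal cell numbers, so this should compress a difference without inventing one. A large difference in editing efficiency could mislead, but her reads will show the edited fraction in each group.

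She can reasonably conclude that the transgene increases iNKT numbers, reduces conventional CD4 numbers and makes the iNKT pool more clonally diverse. The likeliest reading is that more precursors enter the lineage, each contributing a smaller share, rather than the usual few simply expanding further. She should report relative barcode diversity, not absolute precursor numbers. Diversion from the CD4 fate fits the result, although these data do not separate it from reduced conventional selection.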